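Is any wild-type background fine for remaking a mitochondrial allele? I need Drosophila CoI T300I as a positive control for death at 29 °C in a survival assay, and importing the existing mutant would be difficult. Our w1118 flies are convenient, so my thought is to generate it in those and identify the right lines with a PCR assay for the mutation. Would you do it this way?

Make it only in a maternal line that you have shown to encode leucine at position 109 of CoIII. Your w1118 might not qualify. At least one w1118 line has proline there, as do most stocks, and proline removes the very phenotype you want, perhaps by keeping a cardiolipin-binding pocket intact. A proline mutant would pass your PCR assay and then have a normal lifespan in the warm incubator.

Start by sequencing that codon from your own bottles, since the stock's name is not a genotype. Nor will the flies' condition give it away, as both variants are harmless by themselves. If you find leucine, use your w1118 females. If you find proline, screen other cultures until you have a leucine donor.

You can still have w1118 chromosomes. Cross donor females to w1118 males and keep backcrossing the daughters. The direction is essential, because only the mother's mtDNA is inherited. Changing the nuclear background of a proline mutant is no shortcut, as the protection holds across different backgrounds.

Generate T300I in the leucine mtDNA and keep it passing from mother to daughter. When you recover candidates, read both codons and make sure that each line contains just one kind of mitochondrial genome. House them between 18 and 22 °C. They will look well there, which is normal.

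Finally, validate them at 29 °C beside flies that share their nuclear background but lack T300I. Mutant adults should be dead within five days, and mutants reared at that temperature should fail to emerge. If the adults last longer, CoIII is the first thing to re-examine.

For now, send off the CoIII sequencing and hold the mutagenesis until you have a leucine culture in hand.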